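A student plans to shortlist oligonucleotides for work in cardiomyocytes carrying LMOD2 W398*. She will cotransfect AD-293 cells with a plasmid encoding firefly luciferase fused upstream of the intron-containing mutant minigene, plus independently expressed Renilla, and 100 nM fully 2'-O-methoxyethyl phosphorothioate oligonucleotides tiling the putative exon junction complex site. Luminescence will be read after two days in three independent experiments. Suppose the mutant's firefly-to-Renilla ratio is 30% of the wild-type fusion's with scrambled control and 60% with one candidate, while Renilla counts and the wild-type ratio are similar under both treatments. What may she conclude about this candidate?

Firefly lies upstream of the premature stop, so both truncated and full-length fusions can emit light. The mutant's low ratio is therefore consistent with loss of its transcript through nonsense-mediated decay. The candidate doubles that ratio, closing 30 of the 70 percentage points separating it from wild type, or about 43% of the deficit.

Could the rise be a general effect of the oligonucleotide? Toxicity or altered transfection should show in Renilla, and a general boost to reporter expression should also lift the wild-type ratio. Neither changed, so the effect appears specific to the mutant reporter.

Provided the doubling is consistent across the three experiments, she may shortlist the candidate as partially restoring mutant reporter expression, consistent with reduced decay. Luminescence does not establish exon junction complex displacement, and blocking decay leaves the stop codon in place. The candidate merits testing in cardiomyocytes for more correctly spliced LMOD2 mRNA, more truncated protein and any functional benefit.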